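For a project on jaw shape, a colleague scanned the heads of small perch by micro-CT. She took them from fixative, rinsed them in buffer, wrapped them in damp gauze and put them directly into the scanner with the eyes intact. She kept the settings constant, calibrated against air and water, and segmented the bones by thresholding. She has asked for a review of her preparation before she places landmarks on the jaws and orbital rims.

The preparation is suitable, and she can proceed. Intact eyes become a concern when a head is stained with iodine. The lenses then accumulate enough of it to harden the beam, which can cause local streaks and dark bands that calibration leaves behind.

Her heads went from fixative to buffer to scanner and never met iodine. The lenses therefore carry no stain, and removing them would add work while risking damage to the thin bones she wants to measure.

She should compare the thresholded surfaces with the original slices, confirm that delicate bones have been retained, and place her landmarks as planned. Repeating the placement on a few heads will show how consistent it is.

If she later stains these specimens to see their brains, the present scans can serve as baselines. Only then should she take out both lenses, using a small cut at each corneal margin and sparing the eye cups. The braincases could stay sealed, as frequently renewed iodine reaches the brain of a small fish in several days.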